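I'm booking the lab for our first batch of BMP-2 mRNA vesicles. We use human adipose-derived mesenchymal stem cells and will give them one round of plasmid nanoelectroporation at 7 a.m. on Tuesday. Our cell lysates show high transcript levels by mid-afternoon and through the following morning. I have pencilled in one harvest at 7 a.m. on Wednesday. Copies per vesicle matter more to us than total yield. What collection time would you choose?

Collect from the pulse onward and test stopping at 3 p.m. or 7 p.m. on Tuesday. Vesicle mRNA can peak with cellular mRNA around hour 8, then fall rapidly, whereas particle release peaks around hour 12. Waiting overnight probably dilutes your product, however strong expression remains.

Because evidence for these times is limited, first run a pilot, saving and replacing medium every 4 hours through hour 32. Measure particles and DNase-resistant transcript copies in each small-vesicle fraction. Divide cumulative copies by cumulative particles, and choose the best-loaded pool that supplies enough mRNA.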